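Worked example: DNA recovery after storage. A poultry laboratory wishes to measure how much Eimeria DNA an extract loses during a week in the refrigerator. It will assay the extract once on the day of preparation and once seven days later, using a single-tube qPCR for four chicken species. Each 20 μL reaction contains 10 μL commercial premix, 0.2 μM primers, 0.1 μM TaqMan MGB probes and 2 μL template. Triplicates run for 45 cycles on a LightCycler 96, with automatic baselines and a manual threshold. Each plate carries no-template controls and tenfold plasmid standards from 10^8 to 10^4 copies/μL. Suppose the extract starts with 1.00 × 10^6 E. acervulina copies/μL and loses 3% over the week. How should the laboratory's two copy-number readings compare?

Because the product roughly doubles each cycle, qPCR measures DNA on a logarithmic scale, and halving the template delays the signal by one cycle. A fall from 1.00 × 10^6 to 9.7 × 10^5 copies/μL delays it by log2(1/0.97), or about 0.04 cycles.

Could that shift be seen above ordinary variation? Good replicate wells scatter by roughly 0.1 to 0.2 cycles, equivalent to 7–15% in copy number, and averaging three only reduces this to about 4–8%. The standards correct much of the difference between days, but each curve brings its own pipetting and fitting error. Identical samples could easily read 10–20% apart on the two plates.

Both readings should therefore be near 10^6 copies/μL and indistinguishable within assay error, and the second may well be the higher. Even an observed drop of exactly 3% would be largely coincidence. This design can reveal a large loss, such as a halving. To estimate one this slow, the laboratory should refrigerate replicate aliquots for several months and assay them alongside frozen reference aliquots on one plate.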